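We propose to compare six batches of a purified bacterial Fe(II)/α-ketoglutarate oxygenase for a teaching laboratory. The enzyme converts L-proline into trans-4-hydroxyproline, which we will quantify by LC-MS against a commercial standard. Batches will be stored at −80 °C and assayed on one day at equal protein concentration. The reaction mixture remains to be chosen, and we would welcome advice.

In reviewing this, I considered whether the usual mixture could alter the product before it is measured, as reactive ingredients sometimes do. With endoperoxide-forming members of this family, supplementary iron can yield an isomer of identical mass, probably because unbound Fe(II) cleaves the O–O bond. Those enzymes are best tried first on their copurified metal alone.

That route to a false product requires a peroxide, however. Hydroxyproline is a stable alcohol with no O–O bond, so there is nothing for the iron to open.

I recommend the conventional assay. Give every batch 50–100 µM freshly prepared Fe(II), with ascorbate, α-ketoglutarate and proline, and measure initial rates against your standard. Omitting the supplement, or running paired reactions to look for a rearranged isomer, is unnecessary here.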